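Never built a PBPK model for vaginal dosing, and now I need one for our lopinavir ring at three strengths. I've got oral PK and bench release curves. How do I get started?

Build an oral model first, then add a vaginal compartment. PK-Sim with MoBi is free and suitable.

1. Fit disposition to your oral data, checking whether dosing included ritonavir. Boosted clearance would greatly overpredict exposure from a lopinavir-only ring.

2. Add fluid (about 0.5 to 0.75 mL), epithelium and stroma using published physiology, with drainage bypassing hepatic first pass.

3. Fit release in milligrams per day, but let it slow as vaginal fluid approaches saturation. Lopinavir is poorly soluble, so strengths that separate in sink tests may deliver similar amounts in vivo. Overlapping curves in simulated vaginal fluid are a warning, though not proof.

4. Measure solubility in simulated vaginal fluid and, ideally, tissue permeability and binding. Vary uncertain inputs tenfold and report ranges.

5. Treat predictions as exploratory until checked against plasma, tissue and used-ring assays.

If you only need plasma estimates, a simple compartmental model may suffice. Slow each strength's bench curve by its own factor, fitted to used-ring assays, since a shared factor would miss any ceiling.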